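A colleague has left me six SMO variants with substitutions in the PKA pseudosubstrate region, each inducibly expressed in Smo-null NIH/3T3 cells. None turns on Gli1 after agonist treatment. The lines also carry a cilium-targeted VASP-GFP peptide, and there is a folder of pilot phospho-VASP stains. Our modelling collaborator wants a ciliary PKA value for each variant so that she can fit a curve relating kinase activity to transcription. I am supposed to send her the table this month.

The shortcut would be to give every Gli1-negative variant the null value. That could be wrong by roughly the entire distance between null and rescued cells, because transcriptionally inactive SMO can still suppress this reporter. W622A/R632A/R633A does exactly that. My table therefore needs two independently measured columns, and a single curve may not connect them.

1. I will run the variants beside null, wild-type and A635S cells, collecting Gli1 mRNA in parallel. A635S is designed to make the pseudosubstrate a substrate that PKA phosphorylates and releases. It is my control for weakened suppression, although it need not reach the null level. Ciliary SMO levels must match, since excess protein could conceal a partial defect.

2. I will start with 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes. I will titrate forskolin to an intermediate response and confirm that H89 blocks it.

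3. I will segment cilia on GFP in sum projections and dilate each mask by about ten pixels to obtain a surrounding ring. The value is (ciliary phospho-VASP mean − ring phospho-VASP mean) / (ciliary GFP mean − ring GFP mean). Comparisons will use biological replicate means.

4. Wherever suppression persists, I will test Gαi/o dependence with 100 ng/mL pertussis toxin for 16 hours, confirming that it blocks suppression through ciliary SSTR3.

5. Where the columns disagree, I will send both as measured. A SAG titration might uncover a partial defect, but that is untested for the triple mutant.

My covering note will explain that a low ratio proves neither normal PKA binding nor pathway activation, and says nothing about PKA outside cilia. These expectations rest on limited work with tagged, induced SMO in fibroblasts, and other labs' results are mixed. I will add the triple mutant to check them here before she fits anything.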